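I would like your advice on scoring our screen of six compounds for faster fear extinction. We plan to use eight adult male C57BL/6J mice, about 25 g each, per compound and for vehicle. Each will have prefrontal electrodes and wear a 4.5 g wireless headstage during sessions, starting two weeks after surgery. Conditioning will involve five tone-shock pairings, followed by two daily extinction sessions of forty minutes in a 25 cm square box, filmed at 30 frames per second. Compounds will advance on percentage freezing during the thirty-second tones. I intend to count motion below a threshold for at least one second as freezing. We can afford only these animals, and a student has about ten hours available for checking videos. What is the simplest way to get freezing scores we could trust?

Can a motion threshold detect stillness well enough? Yes, thirty frames per second in a small box is ample for a one-second criterion, and there is no swinging cable to confuse it.

Would that stillness mean fear? Here I hesitate, because the headstage is 4.5 / 25 = 18% of body weight, carried on the head for forty minutes. Mice might increasingly rest under it, making tiredness look like persistent freezing. Two weeks of recovery heals the surgery but does not accustom them to the load.

Wouldn't the vehicle group cancel that out? Not necessarily, since resting could mask faster extinction, while a mild stimulant could look like a hit.

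Could the student catch it? Only partly, because a person and a program can agree perfectly while both mistake rest for freezing. Subtracting pre-tone immobility is also unsafe, since that can include real fear.

Does the decision need the headstage at all? Compounds advance on freezing alone, so it does not. With no replacement animals, I would rather remove the load than assume it is harmless, even at the cost of recordings during the screen.

What would I do, then? I would run conditioning and extinction without the headstage, saving recordings for later, and keep your one-second rule. As one check, have the student score four tones per mouse blind, covering early and late trials on both days. That is 7 × 8 × 4 = 224 clips, or 224 × 0.5 = 112 minutes of video. Set one threshold on half the mice and verify it on the rest. As a second, inspect movement before each session's first tone to flag possible sedation or stimulation.

I am fairly confident this will give trustworthy scores, although whether the headstage would actually have distorted them remains unknown.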